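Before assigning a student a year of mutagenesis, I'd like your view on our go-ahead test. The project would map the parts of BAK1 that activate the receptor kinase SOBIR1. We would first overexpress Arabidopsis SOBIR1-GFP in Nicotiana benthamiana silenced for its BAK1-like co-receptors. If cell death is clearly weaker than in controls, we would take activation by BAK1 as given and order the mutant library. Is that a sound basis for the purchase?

Hold the order, because your test could pass without any defect in activation. Silencing those co-receptors in N. benthamiana cuts the accumulation of overexpressed SOBIR1 together with the cell death. How far the first effect drives the second is still an open question, and your student's project depends on it.

Add a harvest at about 40 hours. Pull down SOBIR1-GFP from equal total protein and blot it, alongside a co-expressed, unrelated GFP membrane fusion of different size to show whether expression is poor overall.

If SOBIR1 is down, base the decision on unsilenced plants. Give them SOBIR1 with untagged Arabidopsis BAK1 in its wild-type form or its dominant-negative D416N or C408Y form, or with a neutral construct. Infiltrate each at OD600 0.5, with the expression booster P19 at 1. On day two, quantify the pulled-down receptor and its phosphorylation per unit, dividing Pro-Q Diamond staining by Sypro Ruby staining. If amounts are uneven, start by trying different inocula. Assess death on day three.

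Order the library if both variants reduce death and phosphorylation against wild-type BAK1 with similar amounts of SOBIR1 present.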